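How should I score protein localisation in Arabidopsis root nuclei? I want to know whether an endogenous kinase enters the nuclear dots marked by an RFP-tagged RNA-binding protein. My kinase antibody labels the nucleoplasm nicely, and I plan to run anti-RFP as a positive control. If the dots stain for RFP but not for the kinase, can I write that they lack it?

**Best answer:** Not yet. Anti-RFP only validates itself. In chicken cells, one p32 antibody stains an overexpressed fusion in the nucleoplasm but misses its puncta. Plants need their own check.

Express a nuclear GFP-kinase fusion, with its epitopes intact, alongside your marker. Apply the same kinase antibody and protocol with a far-red secondary. Verify that diffuse fusion stains, then look for antibody enrichment in GFP-positive marker dots. If you find it, describe negative endogenous staining as "no detectable enrichment". If those dots stay unstained, or GFP never enters them, call recruitment undetermined.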